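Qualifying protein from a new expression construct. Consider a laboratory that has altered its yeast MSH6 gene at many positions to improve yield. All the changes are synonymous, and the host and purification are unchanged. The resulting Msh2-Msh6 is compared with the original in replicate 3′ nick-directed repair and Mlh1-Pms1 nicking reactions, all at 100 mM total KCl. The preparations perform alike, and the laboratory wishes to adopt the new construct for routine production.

Data like these arise whenever a replacement reagent is checked against its predecessor. Had an amino acid changed, agreement at 100 mM KCl would be insufficient, because that condition can conceal weakened endonuclease activation. Both assays would then need repeating near 140 mM.

Synonymous changes, however, encode the wild-type protein, leaving no altered residue whose effect low salt could disguise. The ordinary single-buffer batch comparison is therefore appropriate. Subtract background from each signal, divide the new preparation's activity by the old, and adopt the construct if the ratio lies within normal batch variation.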